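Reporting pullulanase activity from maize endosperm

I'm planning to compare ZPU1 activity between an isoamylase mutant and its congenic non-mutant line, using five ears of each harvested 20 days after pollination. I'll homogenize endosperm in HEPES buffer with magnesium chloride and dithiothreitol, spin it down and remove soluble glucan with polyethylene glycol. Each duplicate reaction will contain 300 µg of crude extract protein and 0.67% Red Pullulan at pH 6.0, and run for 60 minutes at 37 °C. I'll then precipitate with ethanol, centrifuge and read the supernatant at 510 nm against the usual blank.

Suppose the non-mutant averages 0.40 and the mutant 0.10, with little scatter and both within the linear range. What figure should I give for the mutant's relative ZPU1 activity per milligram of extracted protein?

The ratio depends first on what releases the colour. Crude endosperm contains amylases and isoamylase, but these act very poorly on pullulan, whose maltotriose units are joined by α-1,6 bonds. ZPU1 is maize's pullulanase, so losing isoamylase should not itself remove appreciable signal. Ethanol precipitates intact Red Pullulan, and the blank subtracts the small amount of dye that stays soluble. An uncorrected background of 0.05 would be needed to lower the true ratio to about 14%, and that much is unlikely with this substrate and a matched blank.

Polyethylene glycol deserves attention because it can precipitate proteins and could carry down enzyme bound to the mutant's phytoglycogen. To create the whole difference, it would have to remove three quarters of the mutant's ZPU1 relative to the control. Some loss is possible, but such extensive, selective loss of a soluble enzyme is not the likeliest explanation, and assaying the resuspended pellet would check it. The step also usefully removes glucan that would compete with the substrate.

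The remaining reagents should act equally on both samples. Dithiothreitol keeps the enzyme reduced and active, so the assay measures available capacity rather than its redox state in the kernel, and appreciable dye bleaching at pH 6 is unlikely. HEPES and magnesium should not interfere.

With equal protein, equal incubation times and blank-corrected readings in the linear range, the calculation is 0.10 divided by 0.40. The mutant should be reported as having about 25% of non-mutant ZPU1 activity per milligram of extracted protein, a 75% reduction.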